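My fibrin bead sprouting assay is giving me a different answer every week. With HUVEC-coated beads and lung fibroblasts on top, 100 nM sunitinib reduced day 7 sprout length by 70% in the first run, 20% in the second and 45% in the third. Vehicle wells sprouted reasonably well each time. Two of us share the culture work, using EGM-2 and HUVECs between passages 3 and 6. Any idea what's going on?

My best bet is that the growth factors driving sprouting differ between runs. Sunitinib at 100 nM inhibits VEGFR2 but largely spares signaling from the FGF2 in EGM-2 and the HGF from your fibroblasts. Vehicle wells can therefore look equally healthy while depending on VEGF to very different degrees. Use one medium lot, supplement small volumes weekly from frozen aliquots, and seed a counted number of fibroblasts at a fixed passage, typically 20,000 per well in a 24-well plate.

Next I'd suspect dosing, especially with two people feeding. You're probably on the steep part of the curve, where small differences matter, and starting a day late lets sprouts establish. Make single-use DMSO aliquots, protect them from light, and agree on one dilution scheme, start time and 48-hour feeding schedule. Include the gel volume when calculating the first dose.

The third candidate is the HUVECs, whose sprouting changes between passages 3 and 6. Bank one lot and thaw a vial for each run, always using it at the same passage, ideally 3 or 4.

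First check your three runs against operator, passage and medium age for an obvious mismatch. Then have both of you dose and feed wells from one bead preparation, using vehicle and 100 nM from a shared stock, in both fresh and older medium. A difference between people points to handling, and one between bottles points to medium. If everything agrees, compare passages and fibroblast density next. Use three wells per condition and score about ten isolated beads per well blind, recording total sprout length per bead and including beads with no sprouts, since skipping those hides inhibition.

If it still wanders, run 10, 30, 100, 300 and 1,000 nM each time and compare IC50s. If sunitinib is only your positive control, simply moving to 300 to 1,000 nM should give steadier inhibition, provided the fibroblast layer stays healthy.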